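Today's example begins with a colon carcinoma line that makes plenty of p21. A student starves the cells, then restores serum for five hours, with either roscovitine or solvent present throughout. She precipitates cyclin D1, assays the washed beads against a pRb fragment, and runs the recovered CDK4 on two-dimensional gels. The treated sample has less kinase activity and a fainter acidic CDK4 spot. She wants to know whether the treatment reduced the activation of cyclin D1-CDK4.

Most of you would compare the two cyclin D1 precipitates and take the drop at face value. Here you would be right, but let us see why.

That comparison can mislead when the drug is palbociclib, which binds CDK4 itself. After a few hours with it, p21-rich cells can lose pRb phosphorylation while their cyclin D1 precipitates keep both T172 phosphorylation and activity. The decrease turns up in p21 precipitates instead. Washing should remove the drug, and the active kinase apparently ends up free of p21, although that explanation is an inference.

Now look at what our student added to her dishes. It was roscovitine, present for the whole stimulation. Sustained CDK2 inhibition in p21-expressing cells lowers T172 phosphorylation in cyclin precipitates too. The kinase was left short of its activating phosphate inside the cell, and washing the beads will not put that phosphate on. So she can proceed as usual.

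First, she blots each precipitate for cyclin D1 and CDK4 and records the recovery, since a poor precipitation would also give a weak kinase signal.

Second, she identifies the most acidic CDK4 form, which carries phosphorylated T172. She divides its intensity by the sum of all the CDK4 spots, using an unsaturated exposure.

Third, she subtracts the signal of a control antibody precipitation from each kinase reaction and divides what remains by the recovered CDK4.

Fourth, she compares both ratios with those of the solvent control, and repeats the experiment with independent cultures.

If both ratios are consistently lower, she reports that roscovitine reduced activation of cyclin D1-bound CDK4. She should not claim that it inhibited CDK4 directly, since this assay shows the state in which the kinase was recovered. For the question she asked, the cyclin D1 precipitate is sufficient.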